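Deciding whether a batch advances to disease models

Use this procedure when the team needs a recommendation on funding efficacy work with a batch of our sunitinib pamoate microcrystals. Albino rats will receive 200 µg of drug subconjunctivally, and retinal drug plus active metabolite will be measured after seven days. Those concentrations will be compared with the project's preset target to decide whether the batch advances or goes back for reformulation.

1. Specify a 5 µL injection. A 100 µL bleb may look like more thorough coverage, but it cuts the one-week retinal level about twentyfold and could condemn a good batch. You can avoid this loss without resolving whether leakage or vascular uptake causes it.

2. Check the loading so that the full dose fits. Particles containing 50% drug need 80 mg/mL solids.

3. Prepare the suspension at dosing time in saline with 0.04% polysorbate 80 and 0.5% methylcellulose. A day in polysorbate can dissolve or unevenly resize the crystals you meant to judge.

4. Deliver it through a 27-gauge needle. If delivery is unreliable, use the smallest dilution that fixes it and record the volume, since it bears on the verdict.

5. Repeat any failing large-volume test at 5 µL. The twentyfold figure is too rough to serve as a correction factor.

6. Compare the day-7 levels with the target. Meeting it shows delivery, with efficacy still to be tested. Advance batches that meet it, and return those that fall short despite correct dosing.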